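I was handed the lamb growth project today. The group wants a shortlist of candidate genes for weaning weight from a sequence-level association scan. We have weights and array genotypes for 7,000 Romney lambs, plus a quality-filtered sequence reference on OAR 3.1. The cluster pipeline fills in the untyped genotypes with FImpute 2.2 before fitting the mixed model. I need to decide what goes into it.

Normally I would load every passing variant, but one variant-rich, marker-poor stretch could crash an entire chromosome or quietly distort my shortlist. I'll therefore tally sequence variants and chip markers per megabase first, against chromosome medians. Chromosome 10's 70–74 Mb comes out of both genotype files and the map, with indices renumbered. Support for that cut is slim, so I'll check it against my tallies. Other outliers go only if they stop a job. Hits in those I keep will carry an accuracy warning, and I'll list anything removed as untested.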